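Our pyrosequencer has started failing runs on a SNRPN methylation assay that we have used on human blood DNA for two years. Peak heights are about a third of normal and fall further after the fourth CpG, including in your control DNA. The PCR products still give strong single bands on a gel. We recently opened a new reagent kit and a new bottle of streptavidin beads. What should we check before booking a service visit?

Suspect the new reagent kit first, then the beads. Strong bands and a failing control put the problem after PCR. Poor template capture lowers all peaks, but further fading during the run points more towards weak enzyme or substrate, or faulty dispensing.

The quickest test is to pool one PCR product and run old and new reagents against old and new beads, in duplicate. Each kit needs its own run. Borrow working lots if yours are finished, and include the manufacturer's control oligo without bead preparation, which tests the chemistry and instrument alone.

1. If failure follows the kit, check its expiry, shipping history and reconstitution volumes. A smaller initial substrate peak than in old runs is a useful clue. Reconstitute fresh enzyme and substrate without vortexing, let them reach room temperature, and don't freeze the nucleotides. If fresh vials fail, request a different lot.
2. If failure follows the beads, confirm that they are the specified product, normally Streptavidin Sepharose High Performance for vacuum systems or magnetic beads for the Q48. Resuspend them thoroughly. For vacuum preparation, shake for 10 minutes at about 1,400 rpm and capture immediately, as they settle quickly.
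3. If the control oligo fails with both kits, check the cartridge. Rinse it with high-purity water, confirm that each needle delivers a straight jet, and check that the instrument method matches the cartridge. Weak peaks for one nucleotide particularly suggest a blockage. Try a new cartridge if in doubt.
4. If the oligo passes but all PCR samples fail, check sample preparation. Test the filter probes with water and replace slow ones, then use fresh 70% ethanol, denaturation solution, wash buffer and sequencing primer.

Book the visit if the control oligo stays weak with proven reagents and a new cartridge, since dispensing pressure, mixing, temperature or detection may be at fault. Send us good and failed run files with the lot numbers, and repeat the affected samples, because low peaks make methylation percentages unreliable.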